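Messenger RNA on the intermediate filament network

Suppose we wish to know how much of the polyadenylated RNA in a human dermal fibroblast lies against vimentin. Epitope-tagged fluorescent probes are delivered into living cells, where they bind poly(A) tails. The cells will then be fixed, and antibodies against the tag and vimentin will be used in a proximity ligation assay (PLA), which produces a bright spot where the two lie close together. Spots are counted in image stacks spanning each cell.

Since the probes have already hybridized, the protein should decide the fixative. For vimentin, use methanol for 10 minutes, then acetone for 2 minutes, conventionally at −20 °C. Paraformaldehyde, the customary choice for retaining RNA, can undercount contacts even in cytoskeletal buffer, whereas methanol causes no evident loss of probe signal. Immunofluorescence may look identical after either treatment. Evidence across antibodies and cell types is limited, so fix coverslips both ways and compare PLA spots per unit probe volume, confirming specificity with untagged probes and filament depolymerization.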